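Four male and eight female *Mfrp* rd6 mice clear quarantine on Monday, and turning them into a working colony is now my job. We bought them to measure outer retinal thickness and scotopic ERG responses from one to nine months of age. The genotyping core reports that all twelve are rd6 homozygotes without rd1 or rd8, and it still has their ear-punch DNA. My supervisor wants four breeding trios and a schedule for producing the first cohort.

The trios should wait for one more result. The core's rd1 test looks at *Pde6b* exon 7 and says nothing about rd10 in exon 13, an allele that bought-in rd6 mice can harbor. If a male and one of his females both have a copy, roughly one in four of her pups will have two. Those pups would lack a visible outer nuclear layer at six weeks and a recordable scotopic ERG by about ten, ruining a nine-month study. Looking for detachment in the parents would not identify them as carriers. This is known from just one colony, with the source of the allele unsettled, so only testing will answer it for ours.

Today I will request a separate exon 13 amplicon from all twelve DNA samples, with Sanger reads across c.1678C>T (p.R560C). On the coding strand, a lone C passes, a double C/T peak means one copy, and a lone T means two.

Next week I will build trios from rd6 homozygotes that are clear of rd1, rd8 and rd10. If that leaves me short, I will order replacements or mate a carrier to a noncarrier and select the clean rd6 homozygotes, which should be about half the pups. The founder DNA goes into storage, and future arrivals get all four tests.

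Once litters arrive, each gets OCT at four weeks and again at six, to cover mutations we have not typed. I expect about three-quarters of normal outer retinal thickness at the first scan. A few pups with far less, or with detached retinas, would make me suspect another allele. Those checks continue in later generations.

Should any remain unexplained, I will send affected and unaffected relatives for roughly 30-fold whole-genome sequencing. With mixed pups from an affected-by-unaffected mating, I will keep variants that are homozygous in affected and heterozygous in unaffected mice, and separately those heterozygous in affected and absent in unaffected mice. Coding changes come first, followed by confirmation in further animals.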